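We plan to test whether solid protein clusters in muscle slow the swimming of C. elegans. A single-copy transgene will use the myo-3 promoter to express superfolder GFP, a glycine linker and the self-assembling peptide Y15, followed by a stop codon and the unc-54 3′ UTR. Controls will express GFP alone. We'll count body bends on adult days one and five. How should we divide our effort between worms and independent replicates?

Any sample size assumes that the two groups really differ in clustering, and yours relies on a short tag working as the last few residues of a protein. That position can weaken an assembly tag while the cargo remains fluorescent, so visible expression doesn't prove that the treatment has been delivered.

In mammalian cells, this GFP assembles poorly when it terminates in Y15. There is no known mechanism from which to predict what worms will do, but if they follow suit, you would be comparing two largely soluble proteins. More replicates would only make you more confident in calling clusters harmless, without having tested them.

Put your first effort into a construct pilot. Make Y15, linker, GFP, and also GFP, linker, Y15, HA epitope, both of which assemble well in mammalian cells. Compare them with your current design at matched expression, including untagged GFP and a tag disrupted by a central proline. Look for puncta, but also for lowered fluorescence anisotropy or more GFP in the lysate pellet. Puncta probably depend partly on the cargo's own oligomerization, so diffuse muscle alone doesn't establish failure.

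Then score about twenty worms per group on three independent occasions, and use the variation between occasions to size the full experiment. Hold off making the final strains until the pilot is done, and choose the N-terminal fusion if it assembles.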